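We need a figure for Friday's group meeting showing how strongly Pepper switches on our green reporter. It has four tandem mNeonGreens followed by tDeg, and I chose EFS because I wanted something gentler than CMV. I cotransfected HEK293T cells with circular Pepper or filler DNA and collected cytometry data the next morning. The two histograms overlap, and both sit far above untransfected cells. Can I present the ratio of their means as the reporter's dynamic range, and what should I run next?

Calling that ratio the reporter's dynamic range would blame the protein for a limit probably set by its promoter. Your filler sample should be almost dark. Being gentler than CMV does not make EFS gentle enough, and it can apparently produce more reporter than the cells can clear. The same protein that manages only about twofold under EFS may reach about tenfold under UbC. On Friday, label the result as specific to EFS.

Your main job afterward is to find the right expression level. Build UbC and miniCMV versions, expecting UbC to do best, since miniCMV keeps background low but also restricts signal. You could try a smaller dose of the existing plasmid meanwhile, although that is an unproven fix.

Give every version a Pepper well and a filler well. Hold aptamer expression similar throughout, and harvest when you would in the real assay.

For each pair, divide the Pepper mean by the filler mean. Put in the legend whether autofluorescence was removed, because removing it makes the number larger. The winner is the highest ratio whose control is nearly dark and whose positive cells are bright enough to use.

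Next, verify degradation using a matching construct with the same promoter and no tDeg. Without aptamer, the tag should cut fluorescence about tenfold, and blocking the proteasome with MG132 should partly reverse that loss. If a correctly assembled construct still shines, compare mRNA levels by qRT-PCR and step down in promoter strength.

Should you then want more light, try a twelve-unit split-GFP design under miniCMV. For any later nuclear target, add a nuclear localization signal at the N terminus, which is compatible with switching.

Treat my numbers as provisional, since data are sparse and saturation of degradation is only inferred. Redo the paired test for single fluorescent proteins, longer incubations, other cells or integrated constructs.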